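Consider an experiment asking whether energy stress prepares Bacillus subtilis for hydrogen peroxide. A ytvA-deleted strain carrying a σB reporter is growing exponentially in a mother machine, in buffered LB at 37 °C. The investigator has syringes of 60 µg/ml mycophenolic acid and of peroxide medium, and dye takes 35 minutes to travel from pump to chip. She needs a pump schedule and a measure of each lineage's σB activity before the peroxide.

The length of priming must suit the compound. An hour may seem generous to anyone familiar with 40 µM CCCP, whose short-lived signal is half-maximal after roughly 20 minutes. Mycophenolic acid at this dose takes roughly 190 minutes to reach the same point, after which the signal climbs to a lasting plateau. Peroxide delivered at one hour would therefore meet barely induced cells.

The investigator should first follow the drug alone at 10-minute intervals for 10 hours or more, noting when (mean signal − baseline)/(maximum − baseline) settles above 0.9. Without that pilot, six to eight hours is a reasonable allowance, though it is only an extrapolation.

Suppose she chooses 450 minutes. Each switch time is the desired arrival minus the delay, so she switches at −35 and +415 minutes. She averages the frames from +390 to +440 for each lineage and subtracts its pre-stress baseline, having checked that the mean trace is level there. DMSO and ΔrsbP controls, together with elongation measurements, help distinguish σB-dependent protection from the effects of slowed growth.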